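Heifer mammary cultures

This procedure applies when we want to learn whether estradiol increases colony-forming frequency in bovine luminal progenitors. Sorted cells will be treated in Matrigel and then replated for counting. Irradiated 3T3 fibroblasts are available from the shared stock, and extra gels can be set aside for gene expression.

1. Seed progenitors densely and alone. In normal human breast cultures, feeders independently raise colony-forming frequency, largely hiding estradiol's roughly twofold effect.
2. Prepare equally dense gels with feeders, giving both sets vehicle or estradiol, because labs' findings vary and cattle may differ.
3. Try measuring PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps day seven. Flat PGR and TFF1 alone are insufficient grounds for rejection.
4. If feeders elevate the control frequency and reduce the fold response, confine them to the final colony assay.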